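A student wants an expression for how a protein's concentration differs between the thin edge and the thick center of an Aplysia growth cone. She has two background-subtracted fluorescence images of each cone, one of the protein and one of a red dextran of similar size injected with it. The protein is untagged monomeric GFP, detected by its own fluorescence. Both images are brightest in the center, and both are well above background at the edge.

Each pixel collects light from a column of cytosol of height h. Protein intensity is therefore P = a × c × h, where c is concentration, and dextran intensity is D = b × h, with a and b constant.

A stain such as DNase I would add a term for binding to mitochondria and filament pointed ends, which must be measured in sister cells extracted before fixation. Here, free GFP reports itself, so that term is absent.

Ordinary division gives P/D = (a/b) × c. Dividing the edge's P/D by the center's then gives the relative concentration.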